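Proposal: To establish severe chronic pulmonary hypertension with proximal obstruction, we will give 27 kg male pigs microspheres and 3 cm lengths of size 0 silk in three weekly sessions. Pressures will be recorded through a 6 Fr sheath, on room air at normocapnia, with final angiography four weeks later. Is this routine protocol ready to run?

Review: Ventilation can distort pulmonary pressures, but room air and normocapnia take care of that. What the protocol leaves uncontrolled is where its particles stop. In vessels that divide and narrow, an object's size and shape decide its destination, and small ones sweep through the wide segments. These beads and fragments will tend to settle beyond the intended site, yielding mild hypertension while still endangering the right ventricle.

Please change the material before starting. Long silk needs no beads to plug the main and lobar arteries durably, probably because it tangles. Cut the same suture to 15 cm and flush each strand forcefully from a 10 mL syringe of saline, using about 15–30 per session. Embolize left, right and left, keeping the right cranial lobe open. Stop above mean pressures of 40, 45 and 50 mmHg in turn, or earlier if output falls, mean systemic pressure drops below 60 mmHg or occlusion is complete. Budget for deaths, and expect roughly 50 mmHg at follow-up.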